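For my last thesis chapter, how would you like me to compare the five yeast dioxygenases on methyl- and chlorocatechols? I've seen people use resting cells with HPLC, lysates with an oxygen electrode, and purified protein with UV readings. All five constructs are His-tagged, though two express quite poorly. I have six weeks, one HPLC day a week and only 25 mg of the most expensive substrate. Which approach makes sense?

I'd use purified protein with UV readings, which gives comparable kinetics regardless of expression or uptake. A 1 mL assay at 100 µM uses under 20 µg of substrate, so 25 mg is plenty.

- Spend two weeks purifying, growing the poor expressers in 2 to 4 litres at 18 °C. Half a milligram may suffice. Purify promptly, desalt and store at 4 °C. Avoid EDTA, Roche cOmplete protease inhibitor (even EDTA-free) and freezing, which can nearly abolish activity. Sensitivity may vary, so test each enzyme before using them. Measure iron content, since occupancy affects kcat.
- Take three weeks for triplicate kinetics at roughly 1 to 200 µM, practising on catechol. Read near 260 nm using each product's own extinction coefficient, and confirm products on HPLC days.
- Keep the last week for repeats.

If either enzyme won't purify, use fresh, inhibitor-free lysates with the oxygen electrode and compare all five by rates relative to catechol. Resting cells are better only for assessing whole-cell conversion.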